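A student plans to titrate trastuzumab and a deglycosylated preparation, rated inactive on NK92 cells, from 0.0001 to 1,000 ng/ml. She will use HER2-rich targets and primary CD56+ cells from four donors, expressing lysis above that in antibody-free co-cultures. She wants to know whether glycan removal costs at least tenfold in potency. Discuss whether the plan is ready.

Model answer. A supposedly inactive molecule is being moved to a more sensitive system, where leftover function can become conspicuous. That should be expected here. With primary cells, deglycosylated trastuzumab starts killing near 10 ng/ml and reaches about 40% of the parent's uncorrected lysis at the top dose.

This misleads when the preparation defines zero, or when its killing is called Fc-independent. She does neither. Her question is whether the loss exceeds tenfold, and both a flat curve and the expected shift of roughly 200-fold answer yes.

The plan is ready. She should run it as written and compare, within each donor, the concentrations that give equal lysis.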